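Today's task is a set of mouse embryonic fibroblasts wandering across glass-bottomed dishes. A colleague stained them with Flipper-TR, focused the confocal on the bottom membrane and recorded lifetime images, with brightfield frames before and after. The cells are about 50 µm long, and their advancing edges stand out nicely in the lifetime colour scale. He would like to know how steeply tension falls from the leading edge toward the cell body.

First I must exclude the border, cutting as far in as the pooled profile from retracting edges takes to flatten, probably 2–3 µm. Even actin-arrested cells have a long-lifetime rim, apparently because free membrane enters the optical section and reads around 0.25 ns above attached membrane. An edge-versus-body comparison could thus double the real drop.

From that cutoff to roughly 10–12 µm, I'll fit τ(d) = a − G·d, where d is distance from the advancing edge, and report G in ns/µm. Since this range is provisional, I'll verify that retracting edges give nearly zero.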